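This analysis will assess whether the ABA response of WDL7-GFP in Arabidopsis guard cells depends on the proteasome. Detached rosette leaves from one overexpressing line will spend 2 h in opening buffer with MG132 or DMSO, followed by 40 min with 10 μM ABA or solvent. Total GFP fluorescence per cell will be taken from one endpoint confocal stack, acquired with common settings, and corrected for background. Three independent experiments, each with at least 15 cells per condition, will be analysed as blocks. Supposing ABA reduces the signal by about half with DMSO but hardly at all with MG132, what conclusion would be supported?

I first want to know what, besides protein abundance, could differ between these cells. Photobleaching lowers GFP fluorescence, but each cell is imaged once with common settings, so the fractional loss should be similar across conditions and cancel in the ratios. To explain this result, imaging would have to remove an extra half of the signal only in cells given ABA without MG132. Modest differences in stack depth or focusing time are very unlikely to do that.

Would optical errors cancel as well? ABA changes guard cell shape and may move WDL7-GFP off microtubules, which would matter if I counted only bright filaments. Here the measure is total background-corrected fluorescence per cell, so redistributed protein still counts, provided the stack covers the cell without saturation. ABA also tends to make the cytosol slightly more alkaline, which would not dim GFP by half.

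I also wonder about MG132 raising the starting level during pretreatment. It may, but MG132 with ABA is compared against MG132 with solvent, so that shift is accounted for. I would compare the two proportional ABA responses directly, as the interaction on a log scale with experiments as blocks.

I would conclude that ABA lowers WDL7-GFP abundance in these guard cells within 40 minutes in an MG132-sensitive manner, supporting proteasome-dependent degradation. That applies to the overexpressed fusion in this line. It does not establish that WDL7 is itself ubiquitinated, since the proteasome could act on an upstream regulator.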